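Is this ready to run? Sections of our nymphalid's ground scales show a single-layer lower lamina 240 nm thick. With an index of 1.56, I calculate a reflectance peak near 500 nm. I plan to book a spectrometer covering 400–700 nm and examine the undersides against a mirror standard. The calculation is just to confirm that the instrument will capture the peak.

Best answer: Yes. You are predicting a spectrum from an idealised film, and such predictions can be consistently displaced. In butterfly laminae, measured features can sit 40–80 nm redder than calculated, equivalent to an extra 20–25 nm of thickness. Tilt and coating don't account for it, and its origin is unknown. Reports vary between labs, so anyone relying on an exact predicted wavelength should check with paired sections and spectra.

To spoil your decision, though, the shift would have to push the peak out of range. Without it, you get about 500 nm, and with it, 540–580 nm. Both are at least 100 nm from either limit. Book the instrument, take your usual dark and mirror readings, and record the full range.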